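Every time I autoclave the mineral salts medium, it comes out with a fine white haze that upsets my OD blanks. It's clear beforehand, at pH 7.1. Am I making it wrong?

You are probably following the recipe correctly. The haze is almost certainly calcium or magnesium phosphate, sometimes with iron phosphate, which forms readily when these salts are heated together near neutral pH. The usual cure is to sterilise them separately.

For the next batch:

1. Dissolve the phosphates and nitrogen source in about 98% of the final volume of deionised water, adjust the pH and autoclave for 15 to 20 minutes at 121 °C.
2. Autoclave magnesium sulfate and calcium chloride as separate stocks, at 100 and 1,000 times their final concentrations respectively. Combining the concentrates can precipitate calcium sulfate.
3. Filter sterilise the iron and trace elements, keeping the stock acidic or chelated as your recipe specifies.
4. Let the base cool to room temperature, then add each stock slowly with stirring. Check the pH on an aliquot and leave the medium overnight at your growth temperature to confirm that it stays clear.

If the haze persists, note when it appears. Cloudiness on adding a stock means that you are exceeding solubility even when cold. Lower the pH to about 6.8 if your organism allows, reduce the calcium, or use chelated iron if the iron addition is responsible.

Cloudiness in the base alone points to hard water or residue on the glassware. Autoclave a small portion made with fresh ultrapure water in an acid rinsed bottle, alongside one made with your usual water in an equally clean bottle. If only the second clouds, change the water. If both stay clear, improve the bottle rinsing.

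For a litre or two, the easiest alternative is to pass the complete, freshly made medium through a 0.2 µm filter and skip autoclaving. Avoid filtering medium that is already hazy, since that removes precipitated nutrients and trace metals.

Your existing batch is probably fine for routine precultures, but use clear medium for growth curves. The precipitate settles and can dissolve as the culture's pH changes, so a blank won't reliably correct for it.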